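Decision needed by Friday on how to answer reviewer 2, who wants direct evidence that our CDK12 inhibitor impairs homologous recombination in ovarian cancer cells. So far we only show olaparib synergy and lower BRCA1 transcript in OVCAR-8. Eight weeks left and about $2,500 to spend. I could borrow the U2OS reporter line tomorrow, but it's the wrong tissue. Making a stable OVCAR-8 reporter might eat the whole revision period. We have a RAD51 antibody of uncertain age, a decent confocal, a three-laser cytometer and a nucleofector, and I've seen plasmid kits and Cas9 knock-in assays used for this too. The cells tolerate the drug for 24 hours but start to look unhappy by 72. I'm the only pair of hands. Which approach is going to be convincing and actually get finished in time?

I'd do RAD51 foci in OVCAR-8, backed by a Cas9 knock-in assay in the same cells. Together they show a mechanistic defect and reduced repair in the right tissue, without making a stable line.

Order reagents now, allowing roughly $500 for a well-validated RAD51 antibody, $600 for EdU and staining supplies, and $900 for plasmids and nucleofection. For foci, treat for 24 hours at two tolerated doses, give 5 to 10 Gy, and fix four to six hours later. Pulse with EdU just before irradiation and score at least 100 EdU-positive nuclei per condition, blinded, in three experiments. That addresses the obvious objection that you have simply emptied S phase. Include gamma-H2AX to confirm damage and BRCA1 siRNA as a positive control. Without an irradiator, use a one-hour etoposide pulse.

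Check in week one that vehicle cells form clear foci, because OVCAR-8 has partial BRCA1 promoter methylation and your window may be modest. You can test the old antibody in the same pilot.

For the knock-in, use the established mClover-LMNA system with a red transfection marker. Pretreat for about 12 hours, nucleofect, continue the drug for 24 hours, then wash out and read by flow at 48 to 72 hours after nucleofection. Pilot that exposure for viability, and include donor-only, BRCA1 siRNA and cell cycle controls. Also check that the drug doesn't dim cells already tagged, since CDK12 inhibition affects transcription.

Allow two weeks for setup, four for replicates and two for writing. Collect lysates as you go for a BRCA1 blot, linking your transcript result to the defect.

Borrow the U2OS line tomorrow as insurance. If the knock-in isn't giving about 1% positives or better by the end of week three, switch, since OVCAR-8 foci plus U2OS reporter data should satisfy most reviewers. Include drug and vehicle wells without I-SceI, because an occasional compound raises an integrated reporter's background GFP and hides inhibition. Plasmid kits are quick, but they measure extrachromosomal recombination and would be my last choice unless that background rises, in which case use a pre-cut, non-replicating reporter.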